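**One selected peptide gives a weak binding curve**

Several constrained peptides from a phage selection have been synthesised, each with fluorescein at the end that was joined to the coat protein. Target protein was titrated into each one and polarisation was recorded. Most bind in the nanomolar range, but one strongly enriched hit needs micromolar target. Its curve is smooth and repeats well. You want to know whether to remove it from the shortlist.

Such curves arise when avidity carries a weak binder through selection, or when a dye spoils a tight one. A terminus that tolerated phage may not tolerate fluorescein, which is chemically different, and repeating the titration only retests the conjugate.

Before removing the hit, titrate a version labelled at the opposite end, or measure the unlabelled peptide by surface plasmon resonance or competition. Discard it once the unlabelled form also proves weak. Label position can make nanomolar binding look micromolar, although there is too little evidence to say how often.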